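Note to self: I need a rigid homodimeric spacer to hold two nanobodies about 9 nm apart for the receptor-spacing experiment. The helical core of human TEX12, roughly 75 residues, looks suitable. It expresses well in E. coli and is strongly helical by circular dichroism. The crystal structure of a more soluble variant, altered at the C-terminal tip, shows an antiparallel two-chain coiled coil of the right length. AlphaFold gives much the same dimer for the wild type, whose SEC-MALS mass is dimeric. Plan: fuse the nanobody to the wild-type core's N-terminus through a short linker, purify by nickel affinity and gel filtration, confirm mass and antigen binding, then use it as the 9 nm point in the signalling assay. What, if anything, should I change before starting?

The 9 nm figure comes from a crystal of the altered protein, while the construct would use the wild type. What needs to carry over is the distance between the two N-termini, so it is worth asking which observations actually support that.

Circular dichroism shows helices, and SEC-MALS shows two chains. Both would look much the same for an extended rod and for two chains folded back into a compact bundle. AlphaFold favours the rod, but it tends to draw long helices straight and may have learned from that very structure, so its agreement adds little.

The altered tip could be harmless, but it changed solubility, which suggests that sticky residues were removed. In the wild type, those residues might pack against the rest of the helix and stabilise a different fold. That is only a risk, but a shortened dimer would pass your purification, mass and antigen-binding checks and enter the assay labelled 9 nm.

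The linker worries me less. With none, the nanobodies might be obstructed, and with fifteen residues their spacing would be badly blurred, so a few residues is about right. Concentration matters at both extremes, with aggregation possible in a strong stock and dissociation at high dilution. Neither matters much until the spacer's shape is established, so is there any version of this core whose length you know in solution? There is not. The wild type has a mass but no measured dimensions, and the variant has dimensions only in a lattice. Alternative helix packings often lie close in energy, and a few substitutions can even turn a dimer into a tetramer. Adopting the variant could therefore alter the number of nanobodies per particle, which would confound a signalling assay.

The facts given cannot settle whether the wild type folds back. They do show that none of your planned checks would notice, and the protein expresses well enough to test directly.

I would put SEC-SAXS of the unfused wild-type core ahead of the cloning. Read its length from the distance distribution and its thickness from the cross-sectional radius. The rod you want should be at least 9 nm long and two helices thick, while a folded-back dimer would be roughly 6 nm long and four helices thick. Assign the spacing only if the rod is confirmed, and otherwise use a scaffold already validated in solution. I am confident this measurement is needed.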